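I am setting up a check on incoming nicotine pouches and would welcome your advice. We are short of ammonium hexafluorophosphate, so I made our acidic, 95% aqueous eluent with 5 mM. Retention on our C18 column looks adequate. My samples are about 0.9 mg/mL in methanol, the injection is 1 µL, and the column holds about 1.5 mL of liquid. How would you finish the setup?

Order more salt and work at about 20 mM. When the retaining anion is scarce, even your tiny methanol plug can leave nicotine with a warped peak that looks different on the next injection, however good the retention seems. Make up the pouch samples in eluent too, if you can. While you are stuck with both low salt and methanol, drop to 0.5 µL. Nobody has pinned down how little salt is enough, so inject your top sample about six times and proceed only if the peak profiles coincide.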